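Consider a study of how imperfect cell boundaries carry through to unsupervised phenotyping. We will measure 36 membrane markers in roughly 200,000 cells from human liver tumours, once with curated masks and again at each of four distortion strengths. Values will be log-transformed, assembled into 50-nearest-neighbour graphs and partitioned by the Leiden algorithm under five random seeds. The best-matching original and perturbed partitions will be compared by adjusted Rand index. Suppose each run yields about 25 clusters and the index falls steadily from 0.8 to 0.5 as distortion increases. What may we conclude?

The adjusted Rand index measures how consistently two partitions place pairs of cells together, with 1 meaning identical groupings and 0 meaning chance agreement. Here the cells, markers and analysis are held constant while the masks change. There is also a direct mechanism for an effect. Membrane markers lie at cell edges, so a displaced boundary loses some of a cell's own signal and collects some of its neighbour's. That alters expression profiles, then graph neighbours, and finally cluster membership.

One might wonder whether Leiden's randomness explains the disagreement, since even identical data can give different partitions under different seeds. It could account for some of the gap between 1 and 0.8, and comparing the original runs with each other would show how much. To explain the trend, however, seed variation would have to grow steadily with distortion. Every level receives the same five seeds' worth of searching and the same best-match selection, so any such growth would itself be a consequence of the distorted data. Choosing the best match also reduces the contribution of unlucky runs, making the reported agreement somewhat optimistic.

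The cluster count stays near 25, so the decline is not simply the result of comparing coarse partitions with fine ones. With roughly 200,000 cells, sampling noise is also very small beside a change of 0.3. The index is not a percentage of correctly labelled cells, and it does not identify which populations exchanged members.

We may conclude that increasing boundary error progressively changes the phenotypic groupings produced by this pipeline in these tumours. Agreement with the curated result is fairly high under mild distortion and only moderate under the strongest, even though the number of clusters looks reassuringly stable.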